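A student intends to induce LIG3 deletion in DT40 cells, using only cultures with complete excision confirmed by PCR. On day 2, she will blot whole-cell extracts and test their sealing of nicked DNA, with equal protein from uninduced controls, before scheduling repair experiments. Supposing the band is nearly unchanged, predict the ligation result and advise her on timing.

Model answer. Failed deletion would be most people's worry, but the PCR excludes it.

The prediction requires a leap from how much is seen to how much works, and appearance can survive the loss of a more exacting property. Nerve branches in ageing mutant flies still stain at full length while losing synaptic proteins. The band may similarly overstate the ligase's capacity, encouraging her to wait until the cells are dying.

Nick ligation can be down by roughly four fifths on day 2 despite a strong band. The gap is unexplained and not found consistently across laboratories, so she should check it and schedule by activity. Daily plasmid joining in whole-cell extracts will serve, since it depends mostly on LIG3 even though LIG1 and LIG4 sustain repair in cells. She should score apoptosis alongside, and measure repair once joining is minimal, usually on days 3 and 3.5, however visible the band.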